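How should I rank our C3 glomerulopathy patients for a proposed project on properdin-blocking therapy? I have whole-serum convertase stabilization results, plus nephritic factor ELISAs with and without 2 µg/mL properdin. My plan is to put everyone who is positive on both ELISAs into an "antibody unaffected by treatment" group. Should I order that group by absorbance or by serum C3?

First retest convertase stabilization with and without properdin blockade, including your whole-serum negatives. Your "unaffected" group may contain properdin-inhibited antibodies, which often stay ELISA-positive at that dose but become active in serum only once properdin is blocked. Group patients by whether activity disappears under blockade (dependent), persists (independent) or appears (inhibited), using separate healthy donor cutoffs for each condition. Back this up with a properdin titration of binding against functionally typed references. Therapy might unmask inhibited antibodies, but that has not been shown in patients, so treat these groups as exploratory.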